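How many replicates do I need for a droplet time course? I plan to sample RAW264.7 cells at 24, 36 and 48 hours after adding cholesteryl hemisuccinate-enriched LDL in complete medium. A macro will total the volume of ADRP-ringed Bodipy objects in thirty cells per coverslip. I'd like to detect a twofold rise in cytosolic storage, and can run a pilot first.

Best answer: Before calculating power, notice that your macro equates one marker with one identity in an unusual cell state. When a marker covers two populations, replication just gives a more precise estimate of their sum. Cytometrists get this with CD115, which labels apparent dendritic cells as well as macrophages in the mouse abdomen, inflating macrophage numbers.

Your second population would be lipid-laden endolysosomes. If they grow over time, you could report rising droplet storage while true droplets stay flat.

Your loading method can produce good-looking ADRP rings around deposits that other methods identify as endolysosomal. It's unexplained and experience is mixed, so use the pilot to check. Run three independent cultures with LAMP-2 as a third stain at every time point. Include acetylated LDL, and set the ring threshold so its droplets are negative in single-slice profiles. Have the macro accept only ADRP-positive objects without LAMP-2 rings, logging double-positive and unresolved objects separately. Then calculate your replicate number from the between-culture variation in that corrected volume.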